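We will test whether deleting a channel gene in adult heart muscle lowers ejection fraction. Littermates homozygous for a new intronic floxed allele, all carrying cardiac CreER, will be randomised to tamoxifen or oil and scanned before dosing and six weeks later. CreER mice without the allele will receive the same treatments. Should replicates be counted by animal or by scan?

Review: Replication helps only if the contrast isolates deletion, and a modification made to enable an experiment can itself produce the result. For example, stripping calcium from vesicles to test a transporter's regulation can stop uptake, probably by unsettling the membrane. Likewise, floxed alleles can be almost inactive without Cre, despite intronic sites, cassette removal and normal qPCR. Against heterozygous controls, that whole-body defect can mimic a cardiac one.

This error requires the compared groups to carry different numbers of engineered alleles. Here the randomised arms are genetically identical, so the insertions alone cannot create a difference between them. The second cohort covers tamoxifen and Cre activation.

Keep the groups as proposed, and count animals. Calculate each mouse's change from baseline, and test whether tamoxifen's effect is greater in the floxed cohort than in the CreER-only cohort.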